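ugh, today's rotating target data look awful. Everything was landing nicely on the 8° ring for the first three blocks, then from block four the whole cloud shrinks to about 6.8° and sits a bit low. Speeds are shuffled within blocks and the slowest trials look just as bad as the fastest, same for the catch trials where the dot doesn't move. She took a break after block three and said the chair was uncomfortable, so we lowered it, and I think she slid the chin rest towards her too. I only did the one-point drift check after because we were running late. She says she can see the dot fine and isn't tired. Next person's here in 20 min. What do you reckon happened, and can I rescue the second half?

Moving the chair and chin rest almost certainly invalidated the calibration. Sitting further back shrinks the recorded movements, and the height change could explain the offset. A one-point check can't fix gain, and the static trials rule out a motion effect. The second half is probably rescuable.

1. Before touching anything, measure the current eye-to-screen distance and height. If she's still there, record a nine-point validation using the old calibration.
2. Set up the next person comfortably, restore your standard distance, then fully calibrate and validate. Repeat that after every break.
3. Later, use that grid, or the static catch trials plus central fixation, to fit an offset and separate horizontal and vertical gains. Expect gains near 1.18 (8/6.8). With catch trials, match to her endpoints in blocks one to three, so you preserve her natural undershoot. Don't fit to the moving trials.
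4. Check the correction on held-out static trials, aiming for errors comparable to the first half, then apply it to block four onwards.

Recompute degrees using the new distance, because the ring really was smaller for her if she sat further back. Keep the raw data, flag the correction and check your conclusions without those blocks. If the catch trials are too sparse or the correction fails, rerun the second half.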